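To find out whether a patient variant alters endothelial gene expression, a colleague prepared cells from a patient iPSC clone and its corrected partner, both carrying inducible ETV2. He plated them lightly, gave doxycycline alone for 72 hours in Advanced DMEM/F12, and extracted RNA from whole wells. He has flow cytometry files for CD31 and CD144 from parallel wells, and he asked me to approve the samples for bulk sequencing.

I advised waiting and opening those flow files. That medium, which contains insulin, typically leaves most cells unconverted by ETV2 alone, so differences in cell mixture could masquerade as effects of the variant. He should remake both cultures from nearly confluent monolayers, seeding 1–3 million cells per six-well well, then rinsing the next day and giving 1 µg/mL doxycycline daily in unsupplemented, insulin-free DMEM/F12. He should budget for losing cells over the three days. Because clones vary, each should be confirmed above roughly 95% CD31+CD144+ before sequencing.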